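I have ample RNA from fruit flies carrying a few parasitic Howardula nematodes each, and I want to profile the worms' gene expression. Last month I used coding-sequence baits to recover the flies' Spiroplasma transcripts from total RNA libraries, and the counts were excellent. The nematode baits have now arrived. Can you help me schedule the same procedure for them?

Reusing total RNA libraries is the obvious route, but rRNA can dominate a eukaryotic capture even when bacterial capture is clean. With so few worms, expect only about 20% of nematode-mapped reads to be countable. Poly(A)-select fresh aliquots, build libraries, and then capture, aiming for roughly 50%. Keep total RNA for Spiroplasma.

This does not hold in every lab, so try your lightest infection first, retaining multimappers to reveal rRNA. Then order reads equal to desired counts / (nematode-mapped fraction × coding fraction), with extra for duplicates.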